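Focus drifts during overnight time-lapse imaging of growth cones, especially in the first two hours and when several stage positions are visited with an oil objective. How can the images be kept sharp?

Drift that's worst in the first two hours is usually thermal, and moving between positions adds oil drag and dish movement. The best fix is thorough prewarming plus hardware autofocus.

1. Warm the enclosure, stage and objective for at least three hours, preferably overnight, with the oil inside. Without an enclosure, use an objective heater, since oil conducts heat away from the sample. Let the mounted dish settle for 30 to 60 minutes before saving positions.
2. Use hardware focus lock with a separate offset for each position, allowing it to lock before each exposure.
3. Clamp the dish, keep positions within a few millimetres, slow the stage and pause a second or two after each move. Spread oil rated for 37°C along the whole route.
4. Shield the microscope from air conditioning, keep the chamber humidified, and make sure no tubing pulls on the dish.

To separate the causes, image stuck beads at one position, then at several. Steady drift at one position suggests temperature, jumps after moves suggest the holder or oil, and blur that refocusing can't fix suggests bubbles or lost oil.

Without focus lock, use software autofocus in transmitted light, or take five to seven planes 1 µm apart at low exposure, as growth cones are light sensitive. If resolution allows, a dry 40x objective avoids oil problems altogether.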